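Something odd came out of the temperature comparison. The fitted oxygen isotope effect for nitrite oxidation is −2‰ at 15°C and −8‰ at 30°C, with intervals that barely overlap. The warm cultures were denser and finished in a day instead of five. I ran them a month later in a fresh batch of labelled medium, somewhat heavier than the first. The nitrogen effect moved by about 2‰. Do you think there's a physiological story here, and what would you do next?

I wouldn't claim physiology yet. My best bet is oxygen exchange between nitrite and water being absorbed into the fitted isotope effect. Exchange depends on temperature, pH and duration, and dense cultures may drive it well above the sterile rate. Heavier water magnifies any error in how you model it, which can shift the estimate by several per mil despite a good fit. The modest nitrogen shift fits an oxygen-specific problem, and your intervals probably omit this uncertainty.

Next I'd suspect the batch, through a wrong water δ¹⁸O, exchange during storage, or calibration drift. Cell density or respiration rate could also change the expressed effect, but both are confounded with temperature here.

Before growing anything, measure the water δ¹⁸O and pH of both media, and rerun a few samples from each experiment together, with standards in matching water. Then refit with a separate exchange rate for each temperature, allowing biological exchange, and one shared isotope effect. If that fits well with plausible exchange rates, you have no evidence for a temperature effect. A remaining gap could still be an artefact, since adjusting the rate may not remove the bias.

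If the gap survives, split one culture between 15 and 30°C at equal density, using one medium batch at about four water enrichments (unlabelled, +25, +55 and +110‰), in triplicate. Include sterile nitrite controls and a diluted warm treatment that takes five days. Sample at matching fractions consumed, and analyse nitrite promptly or freeze it at about pH 12.

Fit each bottle separately and plot the effect against water δ¹⁸O, since pooling hides drift. A true effect is independent of the water, so one that changes with enrichment points to model error, probably in exchange. One that changes with dilution points to density or duration. One that follows temperature regardless is worth writing up.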